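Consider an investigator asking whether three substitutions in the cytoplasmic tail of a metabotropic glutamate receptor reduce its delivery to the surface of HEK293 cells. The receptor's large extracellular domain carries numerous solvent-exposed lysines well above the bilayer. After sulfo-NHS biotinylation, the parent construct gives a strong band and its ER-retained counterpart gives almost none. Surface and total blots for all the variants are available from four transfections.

Biotinylation understates delivery when a protein lacks accessible extracellular amines, and it distorts comparisons when variants change their accessibility. This receptor offers many exposed lysines, its substitutions lie across the membrane from them, and the controls establish that this very construct labels. The ordinary analysis therefore applies. Using unsaturated bands, divide each surface signal by its total signal, then express that ratio relative to the parent from the same transfection. Check that a cytosolic protein is absent from the captured material, and report the mean and spread of the four replicates.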